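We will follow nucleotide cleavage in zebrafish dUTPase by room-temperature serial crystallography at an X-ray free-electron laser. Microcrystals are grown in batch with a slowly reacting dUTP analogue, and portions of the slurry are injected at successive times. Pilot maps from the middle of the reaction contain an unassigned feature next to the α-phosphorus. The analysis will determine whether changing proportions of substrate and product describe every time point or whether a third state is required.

Because product forms within these microcrystals, it may preserve its post-inversion orientation after metal and leaving-group density disappear. Adding dUMP to apo slurry could yield a relaxed orientation, making the feature resemble a third state. Our endpoint will therefore be reserved slurry, aged without extra analogue until omit maps retain only the monophosphate nucleotide. We will build product from those maps and fit each time point as q substrate plus 1 − q product, both tetrahedral. Since precedent is limited to one enzyme, we will also compare a dUMP soak.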